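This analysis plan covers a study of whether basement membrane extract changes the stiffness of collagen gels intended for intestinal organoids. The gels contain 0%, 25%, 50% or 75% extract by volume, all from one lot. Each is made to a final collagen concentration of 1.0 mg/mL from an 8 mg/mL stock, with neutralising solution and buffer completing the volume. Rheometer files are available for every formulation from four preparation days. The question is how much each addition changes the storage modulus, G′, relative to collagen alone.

Each formulation will be compared directly with the collagen-only control. A correction for collagen dilution is needed when extract replaces part of a dilute collagen solution, because the fibril network then thins and blends with 50–75% extract can be softer than either pure gel. Here every gel contains 1.0 mg/mL collagen. The control already has the right collagen concentration for every comparison, so the standard analysis applies.

1. We will confirm from the run records that all samples set on the rheometer for 30 minutes at 37 °C. Runs will be excluded only for documented faults, such as bubbles, underfilling or slip.

2. We will extract G′ at 1 Hz and 1% strain at the end of that period. Any repeat loadings of one preparation will be averaged, so that the independent preparation is the unit of analysis.

3. We will plot every value against extract percentage, joining points prepared on the same day.

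4. We will fit a linear model to the natural logarithm of G′, with extract level as a categorical factor and preparation day as a block. Residual plots will be checked for unequal spread and influential values.

5. We will compare the three extract levels with the control using two-sided Dunnett tests at an overall significance level of 0.05. No direction of change will be assumed.

6. We will exponentiate each estimated difference and its simultaneous 95% confidence limits to give a fold change, and report these beside the geometric mean moduli in pascals.

An interval wholly above one will be read as stiffening by the added extract, and an interval wholly below one as softening. An interval spanning one will be reported with the range of effects it still allows. The conclusions will apply to this collagen source, this concentration and this extract lot.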